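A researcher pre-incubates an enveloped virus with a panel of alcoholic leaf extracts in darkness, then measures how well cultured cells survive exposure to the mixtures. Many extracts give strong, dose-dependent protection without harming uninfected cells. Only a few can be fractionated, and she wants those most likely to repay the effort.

**Why might the strongest extract disappoint?**

Trace pheophorbide A, a common chlorophyll breakdown product, can supply all its protection, even after dark incubation.

**What should she measure?**

She needs each extract's pigment content, by calibrated HPLC at 650 nm, and the pure pigment's dose-response curve in her assay. Evidence from different laboratories conflicts, so this also checks whether the concern applies.

**Which extracts should advance?**

She should read predicted protection from the curve at dose × pigment mass fraction, diluting if it nears 100%. Strong extracts advance when they outperform that prediction beyond measurement and prediction error.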